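An unchanged count of side roots might suggest that the inhibitor fluridone does nothing to branching. In fact, Arabidopsis seedlings moved onto it branch more along existing root and less along new growth. Adding together regions that respond differently conceals the response of each.

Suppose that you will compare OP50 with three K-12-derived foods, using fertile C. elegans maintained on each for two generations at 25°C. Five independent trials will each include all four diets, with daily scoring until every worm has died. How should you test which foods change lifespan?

Here the adding is done across ages.

| Root | Worms at 25°C |
|---|---|
| Existing root responds | Diet alters mortality before about adult day 10 |
| New growth responds oppositely | Later mortality is similar or slightly reversed |
| Total count hides both | Logrank can miss a 15% change in mean lifespan |

Different foods could thus pass as interchangeable. A root can be marked at transfer, but life has no such sharp boundary, so use weighting.

- Name the early-weighted generalized Wilcoxon test as primary before starting.
- Compare each food with OP50, stratify by trial, and correct for three comparisons.
- Include logrank results, without using them to bound the effect.
- Give each difference in Kaplan-Meier mean lifespan with its confidence interval, and the ages at 75% mortality.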